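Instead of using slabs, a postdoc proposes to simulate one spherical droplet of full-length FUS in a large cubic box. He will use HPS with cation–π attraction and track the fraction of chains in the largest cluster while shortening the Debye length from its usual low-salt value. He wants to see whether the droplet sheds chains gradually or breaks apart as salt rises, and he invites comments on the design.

Counting clustered chains changes the readout, but the droplet is held together by the same forces as a slab. With this force field, the bulk critical temperature of FUS is statistically unaffected by deleting the Coulomb term and is little affected by doubling it. Stronger screening only moves him toward deletion, so his droplet may well persist under conditions meant to dissolve it.

The established adjustment for bulk FUS is to make the Debye–Hückel prefactor four times larger in the low-salt state, giving a critical temperature about 4% higher. Halving that enlarged prefactor at a model temperature of 400 K then mimics dissolution. He should adopt this as his starting design and keep the Debye length constant, since the accuracy of varying it at fourfold strength remains uncertain.

A finite droplet can evaporate below the bulk critical temperature, so 400 K may be too warm for his box. He should check that the droplet survives at fourfold strength, cool it until it just does if necessary, and then follow the largest cluster as he lowers the factor to two.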